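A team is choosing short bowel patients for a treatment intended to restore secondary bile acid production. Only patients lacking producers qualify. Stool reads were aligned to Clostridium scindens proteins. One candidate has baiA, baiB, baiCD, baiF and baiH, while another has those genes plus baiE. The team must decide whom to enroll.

1. Do five matching genes disqualify the first candidate?

No. All five can appear with almost no secondary bile acids. Judge by baiE.

2. Can that candidate be enrolled immediately?

No. Search again with diverse references, including uncultured Oscillospiraceae, because narrow ones miss carriers. Merely relaxing thresholds admits baiE-like genes outside complete operons.

3. Does the second qualify, lacking baiG and baiI?

Probably not. Those genes add support, but their absence cannot exclude production. Inspect the baiE alignments and, since this rule is lightly tested, confirm with fecal bile acids.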